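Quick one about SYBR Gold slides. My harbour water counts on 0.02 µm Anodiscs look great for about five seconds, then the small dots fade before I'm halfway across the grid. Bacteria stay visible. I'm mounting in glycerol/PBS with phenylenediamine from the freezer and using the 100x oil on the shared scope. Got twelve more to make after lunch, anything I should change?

My best bet is oxidised phenylenediamine. Viruses hold so little dye that they vanish first when the antifade fails, while bacteria stay visible. If the stock is tea coloured or darker, or has been thawed repeatedly, replace it.

Make a fresh 10% stock in water from the dihydrochloride, wearing gloves and weighing in the hood. Add 10 µl to 990 µl of 1:1 glycerol/PBS just before use, and keep it dark on ice. Check that the mountant is around pH 7.5 to 8, since acidity weakens the signal.

Make one test slide before committing the other twelve. Let the stained Anodisc dry completely in the dark, until opaque, because a damp filter also encourages fading. If the dots last 30 seconds or so, carry on.

If they still fade, check whether someone has turned up the lamp or removed a neutral density filter. Try 25 to 50% intensity, close the field diaphragm to just outside the grid, and focus on one field before moving to a fresh one to count.

If your phenylenediamine powder is bad too, try fresh 0.1% ascorbic acid in glycerol/PBS. Failing that, photograph each field immediately and count from the images. Make the slides today either way and store them dark at minus 20 °C, as virus counts drop quickly in refrigerated fixed samples.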